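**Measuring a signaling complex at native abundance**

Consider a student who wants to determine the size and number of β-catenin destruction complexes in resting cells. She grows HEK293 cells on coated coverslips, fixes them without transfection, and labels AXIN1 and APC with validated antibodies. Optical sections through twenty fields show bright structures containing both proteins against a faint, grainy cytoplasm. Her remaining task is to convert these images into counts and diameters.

Most people would begin by measuring everything double-positive, which can inflate size. HEK293 cells contain adenoviral E1B-55k, which draws even endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, generally one per cell and 1–4 µm wide.

Not every laboratory sees this clearly, and location alone is no evidence, so check directly. Co-stain E1B-55k, segment its shell in three dimensions, fill the interior, and score overlapping objects separately. Treat other foci as candidate complexes. Confirm the conclusions after E1B-55k knockdown and in an unrelated line without the protein.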